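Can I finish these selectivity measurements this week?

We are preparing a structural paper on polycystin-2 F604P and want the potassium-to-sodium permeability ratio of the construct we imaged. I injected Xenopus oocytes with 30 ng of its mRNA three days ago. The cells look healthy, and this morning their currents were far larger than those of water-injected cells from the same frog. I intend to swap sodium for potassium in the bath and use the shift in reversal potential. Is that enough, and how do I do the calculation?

Top answer: Yes, go ahead with the cells you have.

Timing becomes a problem when the subject is wild-type polycystin-2. That channel can need about 90 ng of mRNA and seven days to give measurable current, with nothing visible at days 3–5. Using F604P in its place is risky, since polycystin-1 can push their inward currents in opposite directions. Your subject, however, is F604P itself, and it is already conducting. There is no reason to wait or to raise the dose, and 60 ng of this mutant can kill most oocytes by day 5.

The ordinary procedure applies.

1. Make buffered 100 mM NaCl and 100 mM KCl solutions with matching pH and osmolarity and no added calcium. Ground the bath through an agar bridge.
2. Zero both electrodes, impale a cell, and let it settle in the sodium solution at −50 mV.
3. Apply 400 ms steps from −100 to +100 mV at 20 mV intervals, and measure the current as each step ends. Add finer steps near reversal if needed.
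4. Exchange fully into potassium and repeat. Return to sodium, and discard cells whose readings fail to recover.
5. Run the same sequence on water-injected cells, and subtract their mean curve in each solution.
6. Interpolate the zero-current voltage of each corrected curve, and account for liquid junction potentials.
7. Calculate P_K/P_Na = exp[F(E_K − E_Na)/RT] for each cell. RT/F is about 25.4 mV at 22 °C, so a positive shift of roughly 18 mV corresponds to a ratio of two.
8. Repeat with oocytes from other frogs, and report the mean and spread.

Unsubtracted leak pulls both reversal potentials toward zero, so check that cells with smaller currents do not give systematically smaller shifts. In the paper, label the value as the permeability ratio of F604P expressed in oocytes.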